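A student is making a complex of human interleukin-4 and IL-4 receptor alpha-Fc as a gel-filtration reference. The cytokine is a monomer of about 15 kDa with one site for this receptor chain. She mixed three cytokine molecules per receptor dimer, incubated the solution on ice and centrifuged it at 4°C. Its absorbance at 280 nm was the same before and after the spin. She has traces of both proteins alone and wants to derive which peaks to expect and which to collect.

Begin with the species that can form. The Fc fusion has two receptor arms, and each can hold one cytokine. A bound cytokine has no second site for this receptor chain, so it cannot recruit another fusion molecule. Assembly therefore stops at one dimer carrying two cytokines.

Next, ask which species reach the column. With a highly multivalent ligand and a bivalent receptor, as with BAFF 60-mer and atacicept, chilling can send nearly all the complex into a pellet that must be redissolved and purified at room temperature. Here the ligand has a single site, and the unchanged absorbance shows that the spin removed no appreciable protein. The supernatant represents the mixture, so the ordinary cold procedure applies.

Let R be the moles of receptor dimer and L the moles of cytokine. At concentrations well above the dissociation constant, with fully active proteins and L greater than 2R, there will be about R moles of complex and L − 2R moles of free cytokine. Since L equals 3R, about a third of the cytokine remains free. The complex weighs about 30 kDa more than the receptor dimer. These relations lead to the following procedure.

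1. Equilibrate a Superdex 200 column in the binding buffer at 4°C.
2. Load the supernatant, matching the injection volume and flow rate of the individual protein runs.
3. Collect the main peak at or slightly ahead of the position of receptor alone. Exclude any material at the void and the much later peak of free cytokine.
4. Run SDS-PAGE across the main peak. The change in elution volume may be small, so cytokine traveling with the receptor is the more useful evidence of binding.
5. Pool the fractions containing both proteins and keep them on ice.

Coelution does not prove that both arms are occupied. If exact occupancy matters, she should measure the mass of the complex separately.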